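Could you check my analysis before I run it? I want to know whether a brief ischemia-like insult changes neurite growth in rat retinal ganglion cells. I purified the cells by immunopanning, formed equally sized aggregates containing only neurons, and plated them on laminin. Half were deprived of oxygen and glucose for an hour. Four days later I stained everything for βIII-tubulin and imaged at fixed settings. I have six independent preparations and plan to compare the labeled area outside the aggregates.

Your area measurement suits these cultures. It becomes misleading with pieces of whole retina taken after ischemia, because extra Müller cells and astrocytes migrate out and some express βIII-tubulin. Labeled area can then rise without any added axon growth, and you would need to co-stain for the glial marker GFAP and count only GFAP-negative axons at a fixed distance. Your aggregates contain only neurons, so they have no glia to send out.

Go ahead as you planned:

1. Code the images so that you cannot tell which treatment each received.
2. Outline each aggregate and exclude its body from the measurement.
3. Apply the same background correction and threshold throughout, and record the tubulin-positive area outside the outline.
4. Average the aggregates within each condition for each preparation.
5. Compare deprived and untreated cultures as six pairs, since the preparation is your independent unit.

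Report the difference, with its confidence interval, as a change in neurite outgrowth area in culture.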